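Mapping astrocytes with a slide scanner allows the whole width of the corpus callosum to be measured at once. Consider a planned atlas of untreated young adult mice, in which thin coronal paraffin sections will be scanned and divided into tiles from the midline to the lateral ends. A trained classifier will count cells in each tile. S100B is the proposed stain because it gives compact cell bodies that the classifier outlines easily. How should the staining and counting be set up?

Include GFAP, and count midline and lateral tiles separately. In such sections, S100B labels nearly all GFAP-positive cells at the midline but can miss a third or more laterally, so an S100B map could show a lateral decline that reflects labeling. No classifier can outline a cell in a channel where it is undetectable. Choose the marker by its coverage in each subregion before considering ease of segmentation. GFAP's own lateral coverage is not established, so build the map from GFAP and describe it as a map of GFAP-positive cells.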